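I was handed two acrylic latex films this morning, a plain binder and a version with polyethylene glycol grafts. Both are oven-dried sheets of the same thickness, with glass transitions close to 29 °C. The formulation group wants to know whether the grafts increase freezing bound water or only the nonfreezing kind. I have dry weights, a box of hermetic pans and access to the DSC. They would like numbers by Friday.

These sheets are oven-dried, so all the water I want to measure must first get into solid polymer. A drop in the pan and a few thermal cycles probably won't give it time. I could lose up to half the bound water, along with the very freezing peak they are asking about. Friday will have to slip.

I'll put weighed pieces in excess deionized water today, leave them seven days, and weigh spares daily. Grafted films can keep swelling beyond that, so without a plateau I'll call this a fixed-time comparison. I have no good evidence that a hot hold could substitute, and would need week-soaked controls to find out.

Then I'll seal, reweigh and run heat, cool, heat, cool between −60 and 60 °C at 5 °C/min. The last cooling gives free water near −20 °C and freezing bound water around −40 to −50 °C, possibly in two parts. I'll divide the heats by 334 J/g, noting that this overstates total bound water. Water gained minus free water is total bound, and removing the freezing portion leaves nonfreezing, each reported per dry gram.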